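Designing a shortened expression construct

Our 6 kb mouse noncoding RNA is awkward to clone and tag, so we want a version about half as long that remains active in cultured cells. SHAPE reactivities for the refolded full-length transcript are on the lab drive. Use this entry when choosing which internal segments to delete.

People usually delete whatever lacks contacts in the SHAPE model, but that model can hide transient or protein-dependent long-range pairings.

1. Also fold without SHAPE, allowing any pairing distance, because resampling keeps the reactivity penalties.
2. Provisionally preserve distant partners from either fold, even reactive or locally paired ones, because they may pair in cells.
3. Test doubtful contacts by compensatory mutation, because reprobing cannot exclude them.
4. Assay each shortened construct, because this approach has little validation and both folds can miss contacts.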